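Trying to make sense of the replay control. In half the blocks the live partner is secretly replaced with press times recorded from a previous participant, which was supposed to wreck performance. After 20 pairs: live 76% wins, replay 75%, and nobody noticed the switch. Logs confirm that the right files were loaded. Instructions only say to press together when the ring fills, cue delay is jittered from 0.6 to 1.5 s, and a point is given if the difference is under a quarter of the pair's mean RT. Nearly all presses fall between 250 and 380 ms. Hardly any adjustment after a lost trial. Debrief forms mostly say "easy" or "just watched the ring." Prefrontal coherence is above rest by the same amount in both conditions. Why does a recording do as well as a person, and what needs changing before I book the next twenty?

The recording does as well because people can win without attending to their partner. Both simply react to the ring, and your rule allows a gap of about 80 ms when nearly all presses fall within a 130 ms range. The equal coherence likewise fits a shared response to the task. You can confirm this today by scoring players from different pairs against each other, which should give about 75% wins.

Before booking more, I'd make these changes:

1. Narrow the margin smoothly for fast presses. With RTs in seconds, set A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Award a point when the raw gap is under (A1 + A2)/8, which is 35 ms at RTs of 300 ms.
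2. Make the timing their choice, and say that responding fast makes the task harder, without revealing the formula or breakpoint. Tightening the window alone would mostly add chance losses.
3. Show who was earlier and by how much after every trial, with hands hidden and clicks masked.
4. Record new replay files from the revised task, keeping their trial order.

The penalty may not work in every group, so pilot four to six pairs, looking for slower presses, corrections after losses and smaller gaps in live play. If they still race, ask for presses roughly one to three seconds after the ring fills, without counting, and reject those under 800 ms. If they win just by waiting for a wider margin, use a fixed window, starting near 150 ms and tuned for about 60% live wins. If replay still keeps up, switch to continuous tapping where they hear each other, which makes mutual adjustment matter more. Keep the first twenty pairs as a separate experiment showing that coherence can rise without a live partner.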